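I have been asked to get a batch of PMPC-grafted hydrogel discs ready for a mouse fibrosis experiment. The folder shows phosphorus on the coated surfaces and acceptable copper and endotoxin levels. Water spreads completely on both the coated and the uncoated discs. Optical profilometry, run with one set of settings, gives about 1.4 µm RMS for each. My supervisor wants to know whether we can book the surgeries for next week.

A zero contact angle after grafting makes me stop for a moment. On a gel that started out moderately wettable, it can mean that the chains have grown into a layer micrometres thick. Such a layer can roughen the implant and attract a much heavier capsule than the plain material would. In that case I would remake the discs with enough sacrificial initiator to hold the chains near ten units.

These discs, however, wet completely without any coating, so the flat drop says nothing about overgrowth. What settles it is the profilometry. Grafting has left the roughness where it was, and the readings are comparable because the settings match. The phosphorus tells me that the coating is really there. I have no reason to remake anything.

I will book the surgeries and use the ordinary design, with animals randomized to coated or uncoated discs. I will score capsule frequency, thickness and collagen per area blind, since only the tissue can tell me how well the coating works.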